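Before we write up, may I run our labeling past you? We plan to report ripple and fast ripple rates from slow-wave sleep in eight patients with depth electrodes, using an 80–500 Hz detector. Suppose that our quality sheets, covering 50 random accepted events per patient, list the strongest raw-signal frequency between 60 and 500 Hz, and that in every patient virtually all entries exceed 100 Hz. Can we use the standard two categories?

You can. The labels mislead when a sizable share of detections peak under 80 Hz, as about a fifth do in pooled intracranial slow-wave sleep data. Your sheets would have exposed that, since they use the raw signal and reach down to 60 Hz, yet they would show almost no such events in any patient. These recordings therefore need no extra gamma category. Divide ripples from fast ripples at your usual boundary, divide each channel's counts by the minutes analyzed, and report the two rates as planned.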